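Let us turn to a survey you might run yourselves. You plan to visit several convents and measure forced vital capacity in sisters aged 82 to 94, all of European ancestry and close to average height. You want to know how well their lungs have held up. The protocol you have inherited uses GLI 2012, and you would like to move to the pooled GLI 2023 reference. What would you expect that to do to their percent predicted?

It goes down. Past about 78, a woman of average height has a higher predicted FVC under GLI 2023 than under any GLI 2012 group, European included. The newer reference also predicts slower late-life decline. So before you switch, calculate both across the sisters' ages and heights, comparing volumes and annual percentage decline. Multiply each old percentage by the old prediction divided by the new one. Then run GLI 2012 Other, the four-group average that keeps the earlier age trajectory, and put its results beside GLI 2023 in your report.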